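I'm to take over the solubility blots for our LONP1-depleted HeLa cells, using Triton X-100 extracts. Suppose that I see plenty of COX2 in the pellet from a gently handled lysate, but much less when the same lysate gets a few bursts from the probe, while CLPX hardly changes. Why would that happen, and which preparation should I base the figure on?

That is how these proteins behave in human cells short of LONP1. Sonication cuts the amount of COX2 that pellets, whereas CLPX and TID1 stay insoluble. The reason is unresolved. Triton might leave some COX2 in incompletely dissolved membrane, which sonication then disperses. Alternatively, COX2 might form real aggregates that shatter into fragments too small to spin down. Both would give me the same blot, so my legend can't assert either.

I can still choose a preparation, because a claim of strong insolubility requires a pellet that withstands sonication. I'll split the control and depleted extracts and give half of each eight 5-second pulses on ice, in the Triton, before spinning. I'll dissolve the washed pellets in their starting volumes of 8 M urea with 1% SDS, load equal volumes, and work out pellet/(pellet + supernatant).

The figure will rest on the sonicated halves, with the others alongside. I'll reserve "strongly insoluble" for an excess over control that persists, and describe released COX2 as detergent-insoluble but sonication-sensitive.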